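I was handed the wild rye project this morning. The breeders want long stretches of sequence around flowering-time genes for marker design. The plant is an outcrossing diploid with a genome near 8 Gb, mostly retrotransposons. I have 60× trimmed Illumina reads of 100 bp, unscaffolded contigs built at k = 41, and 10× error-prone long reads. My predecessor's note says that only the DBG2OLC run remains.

What does the assembler need these contigs for? It uses them to recognise overlapping long reads. A collapsed retrotransposon would make reads from different chromosomes look like neighbours, so handing over everything could break up the assembly. I need dependable single-copy markers.

I'll start with a depth-versus-length plot. I expect the long contigs near a k-mer depth of 60 × (100 − 41 + 1)/100 = 36, though the plot decides. If that holds, I'll select depths of 18 to 54 and lengths over 300 bp, which also clears out likely errors and uninformative fragments. Because this plant outcrosses, real allelic contigs may sit around 18, so I'll prepare another set with a lower cutoff.

I may be throwing away the bulk of the file. That is acceptable, since the long reads contain the intervening DNA and cleaner overlaps can yield a larger, less broken assembly.

I can't assume this benefit carries over to grasses. I'll run both sets and the untouched file with matching parameters and `LD 0`, then compare N50, size, BUSCO and read mapping.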